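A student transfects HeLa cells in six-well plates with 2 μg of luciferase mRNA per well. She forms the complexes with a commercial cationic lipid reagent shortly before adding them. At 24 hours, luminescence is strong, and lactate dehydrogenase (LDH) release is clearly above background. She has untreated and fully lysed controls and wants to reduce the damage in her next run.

Question 1. When is it worth storing mRNA complexes to make them gentler?

It is worth testing when an amphipathic peptide such as WRAP5 carries the mRNA at a membrane-damaging dose that cannot be lowered. Limited evidence suggests that keeping those particles assembled at 4 °C for 30–90 days reduces leakage while preserving useful expression, possibly because less peptide remains free.

Question 2. Should this student change when she mixes her complexes?

She should not. Her carrier is a lipid, so there is no free amphipathic peptide to lose, and the storage benefit cannot be assumed. She should keep preparing complexes just before use, as the manufacturer directs.

Question 3. How should she reduce the damage?

She should run an ordinary titration of lipid amount and mRNA dose on cells seeded together, measuring luminescence and LDH at 24 hours. For each condition, percent toxicity equals 100 × (treated − untreated) ÷ (fully lysed − untreated). She should then choose the least damaging condition that provides enough signal.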